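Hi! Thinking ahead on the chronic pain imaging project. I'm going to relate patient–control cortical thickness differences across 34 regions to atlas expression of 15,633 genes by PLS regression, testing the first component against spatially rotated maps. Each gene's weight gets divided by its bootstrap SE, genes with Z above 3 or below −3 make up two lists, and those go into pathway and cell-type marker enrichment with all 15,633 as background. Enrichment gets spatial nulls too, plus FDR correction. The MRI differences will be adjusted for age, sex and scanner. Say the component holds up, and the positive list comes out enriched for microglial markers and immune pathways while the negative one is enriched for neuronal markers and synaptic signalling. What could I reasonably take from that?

The atlas comes from donors outside your study, so it describes normal regional expression. Smooth cortical gradients and co-expressed genes can easily produce a glial versus neuronal split by chance, but your spatial nulls on both the component and the enrichment address that.

You could reasonably conclude that thickness differences in chronic pain follow the cortex's normal molecular organisation. If the component correlates positively with patient-minus-control thickness, regions that are relatively thicker or spared in patients normally express more microglial and immune genes, while those with more thinning express more neuronal and synaptic genes. That supports a regional vulnerability hypothesis, although it doesn't measure inflammation or synapse loss in your patients.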